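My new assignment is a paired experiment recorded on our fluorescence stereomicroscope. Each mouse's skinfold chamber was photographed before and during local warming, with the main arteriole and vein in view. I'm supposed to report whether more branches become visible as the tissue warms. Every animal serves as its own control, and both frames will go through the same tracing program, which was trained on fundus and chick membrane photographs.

A quick subtraction could report dilation as extra branches. The program can split a thick vessel into a false network and count forks repeatedly, and pairing won't cancel errors that grow with warming. Limited evidence suggests counts can approach tenfold too high despite sound lengths and attractive overlays.

I'll therefore begin with the widest vessels in both frames, marking forks by hand before magnifying the tracing to find links within lumens and doubled markers. Then I'll compare automated/manual ratios between conditions. If false junctions are frequent or change with warming, I'll use hand counts.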